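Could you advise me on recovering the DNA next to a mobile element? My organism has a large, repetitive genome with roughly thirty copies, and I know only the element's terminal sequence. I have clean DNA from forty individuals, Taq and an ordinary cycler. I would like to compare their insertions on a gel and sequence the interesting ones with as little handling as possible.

Use linear amplification from the element, then give a degenerate walking primer only one to three cycles in which to bind.

Put the same tail on an outward-facing element primer melting at 65°C or above and on a walker with ten degenerate bases and a six-base 3' palindrome. Mix 30–40 ng DNA with 0.2 µM element primer and 0.3–0.5 µM walker. Run 20 cycles annealing and extending at 72°C, then two annealing at 60°C. Dilute 25-fold and run 26 two-step cycles at 72°C with 0.4 µM tail primer. Try four walkers separately.

Expect the discrete bands to be junctions. Your genome's many walker sites might seem to demand ligation or nesting, but those steps probably just add work. Background requires two inefficient walker primings, while a junction requires one.

Carry single-primer controls through both rounds. If the walker alone produces bands, cut the permissive cycles first, and never exceed five. Experience with this approach is narrow, so clone some bands and check that element sequence continues past your primer into the flank.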